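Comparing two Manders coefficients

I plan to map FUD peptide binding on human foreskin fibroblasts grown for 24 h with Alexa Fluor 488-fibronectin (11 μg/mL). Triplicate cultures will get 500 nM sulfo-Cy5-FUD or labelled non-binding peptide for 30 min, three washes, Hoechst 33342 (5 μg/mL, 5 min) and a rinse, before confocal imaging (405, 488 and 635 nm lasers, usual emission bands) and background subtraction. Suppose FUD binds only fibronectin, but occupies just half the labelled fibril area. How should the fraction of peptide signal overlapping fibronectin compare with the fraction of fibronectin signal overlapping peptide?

The two coefficients have different denominators, so errors in one channel needn't cancel between them. One asks how much of the total Cy5 intensity lies in fibronectin-positive pixels, and the other asks how much of the total green intensity lies in peptide-positive pixels.

One mismatch is that FUD sees all fibronectin, while your green channel sees only the added label. The fibroblasts make their own, so peptide on unlabelled fibrils would appear off target. That would require a substantial, spatially separate unlabelled network. With labelled fibronectin present throughout the 24 hours, both forms assemble into the same fibrils, so I'd expect only a small loss of overlap.

The green denominator can also include signal that isn't fibril, such as internalised fibronectin or the tail of Hoechst emission if the 405 and 488 nm lasers run together. The non-binding peptide wouldn't correct for this, because it controls for the Cy5 channel. Sequential acquisition largely removes the Hoechst contribution, and vesicles should be minor beside a bright matrix. Either would lower the fibronectin coefficient somewhat without reversing the comparison.

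Finally, Manders coefficients weight intensity, while your supposition concerns area. Half the area gives half the signal only if occupied and unoccupied fibrils are similarly bright. If the occupied ones were twice as bright, the value would be about 0.67, which still leaves a clear asymmetry.

Expect the fraction of peptide signal overlapping fibronectin to be close to 1, and the fraction of fibronectin signal overlapping peptide to be roughly 0.5. The first reflects specificity and the second coverage, so the lower value is no evidence of off-target binding. The non-binding peptide should leave little Cy5 signal and almost no fibronectin coverage, and its own overlap fraction will mostly reflect noise.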